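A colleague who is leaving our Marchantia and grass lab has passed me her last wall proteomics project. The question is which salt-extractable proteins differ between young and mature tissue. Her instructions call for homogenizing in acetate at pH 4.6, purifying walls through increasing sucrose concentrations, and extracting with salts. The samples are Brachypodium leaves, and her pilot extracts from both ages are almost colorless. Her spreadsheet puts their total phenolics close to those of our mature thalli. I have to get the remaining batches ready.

Does her buffer need anything extra? It would if I were grinding mature Marchantia, which can go dark brown in acid even with DTT. For that tissue I would add 10 mM TCEP with 20 mM DTT and PVPP beforehand, since a gel filtration column cannot clear the oxidation products once they form.

These are Brachypodium leaves, though, and even the older ones came through this very buffer almost colorless. The matching phenolic totals do not change that, because totals are a poor guide to browning. What probably matters is how much phenolic material stays in the walls and how much oxidase and peroxidase activity meets it. Her extracts show that there is nothing here to fix.

I will follow her instructions as written. That means cold homogenization, the sucrose series, extensive washing on mesh, and lyophilization, followed by calcium chloride and lithium chloride extractions. I will process young and mature leaves together in each batch, desalt the extracts, and check protein concentration and gel bands before submitting them.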